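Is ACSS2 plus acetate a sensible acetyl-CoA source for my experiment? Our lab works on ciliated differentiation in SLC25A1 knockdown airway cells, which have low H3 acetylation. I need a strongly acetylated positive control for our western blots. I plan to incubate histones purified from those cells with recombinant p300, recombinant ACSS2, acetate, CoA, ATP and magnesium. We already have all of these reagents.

Yes, use ACSS2 and acetate as planned. The source becomes a concern when you ask acetate to replace citrate-derived acetyl-CoA in living cells that are choosing a fate. In airway cells with reduced SLC25A1, that substitution can make ciliation worse, possibly because the routes supply separate pools.

Your reaction contains purified proteins in one well-mixed tube. It has a single pool and no fate decision, and p300 will use acetyl-CoA regardless of which enzyme made it. Building a citrate and ACLY system would gain you nothing.

Combine the components in a buffer suitable for both enzymes, around pH 7.5 to 8, and incubate at 30 °C. Take samples over an hour or two and stop them in SDS sample buffer. Include one tube without ACSS2 and another without p300 to show the starting acetylation. If you have some acetyl-CoA, adding it directly to a further tube checks that p300 is active.

Blot for acetyl-H3 and total H3, choose a time that gives a strong signal, and freeze that material in single-use aliquots.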